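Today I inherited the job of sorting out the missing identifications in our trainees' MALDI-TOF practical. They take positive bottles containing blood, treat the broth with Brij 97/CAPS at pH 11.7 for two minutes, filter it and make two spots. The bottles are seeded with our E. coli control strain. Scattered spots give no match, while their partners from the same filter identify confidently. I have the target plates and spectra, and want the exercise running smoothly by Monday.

Most people would inspect the failed spots and repeat the transfer, and that is the right move here.

I would suspect the buffer if one species failed again and again while its colonies identified. That can happen with Cutibacterium acnes, despite its thick wall, and often with Neisseria meningitidis, reportedly because they lyse and are lost during filtration. But we are using E. coli, which tolerates this treatment, and each failed spot has a successful partner from the same filter. The cells were clearly retained. I have no reason to change the chemistry or set up a comparison of buffer with saline.

I will work through the ordinary steps.

1. I will examine the failed positions for scant or uneven material. A nearly bare spot with a weak spectrum suggests poor transfer, which is my leading suspect and where I will spend most of the teaching time.

2. I will look for haemoglobin peaks around 15, 7.5 and 3.7 kDa. If they are present, the washing needs attention.

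3. I will demonstrate the preparation, adding 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, to 1 mL of broth. It gets twenty pipette strokes and two minutes at room temperature, followed by filtration and three washes.

4. Each trainee will transfer material to two spots and check both deposits. They will add 0.5 µL of formic acid, let it dry and overlay 1 µL of matrix.

5. We will keep a subculture to confirm identity and purity, since a direct result usually names only one member of a mixture.

Reports of species loss rest on few bottles and differ between laboratories, so if we add another organism next term, I will check it in seeded bottles first. Monday's class can use the existing recipe.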